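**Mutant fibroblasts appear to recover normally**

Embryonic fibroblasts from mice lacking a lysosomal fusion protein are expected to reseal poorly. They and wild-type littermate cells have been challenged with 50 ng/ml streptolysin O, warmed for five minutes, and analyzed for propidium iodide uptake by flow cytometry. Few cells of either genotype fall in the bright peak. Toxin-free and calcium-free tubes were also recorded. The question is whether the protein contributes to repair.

**Possible cause:** Counting only bright cells misses slightly leaky ones, which nudge the dim peak upward or lie between the peaks. A light challenge also may leave slow cells able to finish within five minutes.

**Remedy:** Move the threshold from the valley to just above the toxin-free negative peak, around its 99th percentile with dead cells excluded. Inspect both genotypes' baselines, and keep the threshold constant across doses.

Rerun with 50–300 ng/ml toxin, bound on ice for five minutes. Limit repair in calcium at 37 °C to one or two minutes, retaining a five-minute sample. Cool, then stain for five minutes. Plot 100 × (P − P₀)/(100 − P₀) against dose, where P and P₀ are the treated and toxin-free percentages above threshold. Tally intermediate and bright cells separately, and concentrate on doses that begin to strain the wild type.

**Verification:** Findings differ between laboratories, so confirm any defect by microscopy of adherent cells. Rule out unequal injury with a nonsaturating dose in calcium-free buffer.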